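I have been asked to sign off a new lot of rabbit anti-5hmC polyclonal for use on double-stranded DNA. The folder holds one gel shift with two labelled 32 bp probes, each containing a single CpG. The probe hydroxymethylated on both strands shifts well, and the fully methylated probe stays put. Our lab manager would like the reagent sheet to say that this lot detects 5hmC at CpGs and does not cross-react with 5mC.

The positive probe has hmC on both strands, so I know nothing about hmC facing plain C. A polyclonal can bind hmC/hmC and hmC/mC yet barely touch hmC/C, even when concentrated. The clean methylated lane cannot reassure me, because mC can help recognition of the hmC opposite while being poorly bound itself.

I need that same sequence as hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, plus a single hmC strand as positive control. I will anneal with excess unlabelled strand so that leftover labelled strand cannot fake a shift. Then I will mix 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific duplex, leave it overnight at 4°C, and run a cold native gel. A titration follows, scored as shifted/(shifted + free).

The deciding pair is hmC/mC against hmC/C, since each holds exactly one hmC. If they differ while mC/mC stays unbound, the sheet must warn of partner dependence and recommend denaturing DNA for general surveys. Evidence for this behaviour is limited to one polyclonal, so our lot needs its own answer.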